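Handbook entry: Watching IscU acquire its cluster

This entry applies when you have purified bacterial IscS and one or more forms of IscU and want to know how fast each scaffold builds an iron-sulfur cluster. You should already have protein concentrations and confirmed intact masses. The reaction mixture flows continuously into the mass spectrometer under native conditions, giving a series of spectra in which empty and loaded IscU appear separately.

Run the reaction in 200 mM ammonium formate, pH 8.0, and measure that buffer's effect optically before interpreting any spectra. The customary ammonium acetate inhibits assembly even when the spectra look excellent. Expect IscS to lose roughly three quarters of its desulfurase activity in acetate, although the effect on assembly may differ and the mechanism is unproven.

1. Exchange both proteins into deoxygenated formate buffer below 2 ppm oxygen. The liquid you spray is also the reaction medium, so it must allow catalysis.
2. Remove zinc to a similar extent from all IscU preparations. Otherwise, blocked iron sites can masquerade as slow kinetics.
3. Combine 10 µM IscU, 20 µM ferrous ammonium sulfate, 50 µM L-cysteine and 2 mM DTT. Depending on the source, IscU above about 15 µM can clog the nebulizer.
4. Initiate with 0.2 µM IscS. Do not compensate for slowness with more enzyme, because +32 Da sulfur adducts will crowd the spectrum.
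5. Monitor this mixture anaerobically at 456 nm or by circular dichroism, beside a matching one in 50 mM Tris, 150 mM NaCl, pH 8.0. Convert absorbance using ε = A/(IscU concentration × path length), and take the ratio of initial slopes. This is essential because formate is itself partly inhibitory.
6. Confirm that variants fall in the same order in both buffers. A changed order means that your conclusion depends on the medium.
7. Start a fresh reaction, infuse at once, log the dead time and acquire for 25–30 minutes. Plot cluster-bound IscU over total IscU signal against the optical trace, which provides an independent check.
8. Verify the [2Fe-2S] assignment. Look for an added 174–176 Da that shifts about 2 Da with iron-57 and 4 Da with sulfur-34 cysteine. Sulfur adducts alone are insufficient because they also form without iron.
9. Present rates as comparisons within formate, since these conditions do not reproduce the cell.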